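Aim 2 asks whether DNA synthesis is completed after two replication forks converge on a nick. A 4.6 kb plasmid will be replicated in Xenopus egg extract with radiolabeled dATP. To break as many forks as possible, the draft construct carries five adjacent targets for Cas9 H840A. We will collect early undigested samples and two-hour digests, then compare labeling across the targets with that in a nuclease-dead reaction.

Label across a nick reports repair capacity only if the nicking agent permits repair. Five adjacent Cas9 targets can suppress completion, possibly because Cas9 remains bound, so we will use one.

Collapse will be inefficient and noisy, requiring about six replicates. Early linear (L) and circular (C) monomer signals will give the collapsed fraction, f = 2L/(L + C). We will score repair when the spanning fragment, normalized to a control fragment and the nuclease-dead reaction, exceeds 1 − f/2, adjusted for replication efficiency. Any negative result will be rechecked with enzyme-free nicks protected by Tet repressor.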